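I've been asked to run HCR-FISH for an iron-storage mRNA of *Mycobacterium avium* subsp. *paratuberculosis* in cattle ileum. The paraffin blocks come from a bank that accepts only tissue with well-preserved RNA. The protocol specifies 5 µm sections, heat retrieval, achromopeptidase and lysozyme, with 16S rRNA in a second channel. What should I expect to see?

Degraded RNA would be anyone's first fear, but the bank's entry requirement covers that.

What bothers me is that I'm applying a reagent outside a water-repellent coat and reading its effect inside. When little gets across, a delivery failure looks just like a true negative. A fully dissolved insecticide can seem useless against citrus psyllids until a trace of surfactant is added, probably because that helps it spread over and enter their waxy surface.

My equivalent surface is the capsule plus mycolic acids, and neither enzyme attacks those. So I could see convincing rRNA, since it's plentiful, alongside very little mRNA, and wrongly report the gene as mostly off. I can't be sure. Labs disagree about this even in *M. tuberculosis*, and the remedy is untested in my organism.

Detergent alone won't remove covalently anchored wax, so I'll need to peel the layers in turn, with RNase inhibitor. That means an hour of amylase and pullulanase, 15 minutes of 1% SDS, proteinase K, achromopeptidase, and 2.5 minutes of 0.2 M HCl. Next come the mycolate esterases, TDM hydrolase and lysin B, for two hours, then lysozyme, with retrieval moved to the end. I'll run both protocols on neighbouring sections with a housekeeping mRNA probe, and switch if the longer one reveals more positive cells.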